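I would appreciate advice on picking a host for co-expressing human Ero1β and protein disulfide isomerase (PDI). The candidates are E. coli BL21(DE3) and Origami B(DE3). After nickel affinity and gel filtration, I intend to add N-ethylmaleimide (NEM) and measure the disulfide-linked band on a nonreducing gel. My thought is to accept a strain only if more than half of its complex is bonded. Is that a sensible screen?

That cutoff could make you discard good material from both strains. Ero1β–PDI with the partners at 1:1 shows only about 15% linkage after NEM. The figure is about 90% when PDI carries C400A, which removes the a′ site cysteine that releases bonded partners. Your gel therefore tells you the least that could be bonded, and a low reading cannot show that a strain has missed your target.

For each strain, run one portion reduced to get the partner ratio, and an equal portion blocked and unreduced to get linkage. Where the two are far apart, prepare the C400A complex in that host as well. Co-expressed ERp57 is a reasonable safeguard against misfolding. Block both complexes side by side in 20 mM NEM for 10 minutes at room temperature, heat for 5 minutes at 95°C in nonreducing SDS buffer, and check that the linked bands line up.

Record the wild-type minimum, the ratio and the mutant linkage separately. The ratio shows association, and a jump in the mutant points to Cys400, but neither counts wild-type bonds. Drop the cutoff, and choose the strain that yields more soluble complex near 1:1.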